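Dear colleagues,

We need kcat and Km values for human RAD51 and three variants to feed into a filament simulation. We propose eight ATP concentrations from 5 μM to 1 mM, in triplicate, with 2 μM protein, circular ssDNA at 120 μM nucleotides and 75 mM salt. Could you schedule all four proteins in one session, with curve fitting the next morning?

Thank you for the details. All those curves rest on one input fixed far above what the reaction needs. Driving a process that hard can carry it past its most productive point. A magnetic mill, for instance, can grind frozen root less finely at its fastest setting, possibly because the impactor cannot finish each stroke.

Your equivalent of full speed is 60 nucleotides per protomer. The fits could look excellent while giving your simulation too low a wild-type kcat and too little difference between proteins.

RAD51 turnover is highest near three nucleotides per protomer and drops with excess DNA, enough to erase a nearly twofold gap. Nobody has established why. Please book two sessions. In the first, we will hold ATP at 1 mM and test each protein at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. Any variant peaking later will need concentration and binding checks. In the second, we will run your ATP series at the shared optimum, probably near 6 μM nucleotides.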